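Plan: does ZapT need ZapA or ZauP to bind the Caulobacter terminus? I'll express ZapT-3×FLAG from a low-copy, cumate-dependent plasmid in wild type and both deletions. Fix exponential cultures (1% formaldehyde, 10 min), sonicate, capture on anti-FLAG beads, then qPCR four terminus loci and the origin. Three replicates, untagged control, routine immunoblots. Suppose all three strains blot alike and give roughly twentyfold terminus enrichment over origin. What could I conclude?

Equal enrichment is informative only if the assay could have registered a loss of binding, so the main question is whether something saturates.

Bead capacity is one candidate. As a rough estimate, 50 mL of culture at 5 × 10^8 cells/mL, with 1,000 tagged molecules per cell, contains about 40 pmol of ZapT. A typical bead aliquot holds tens to hundreds of picomoles. Even if capacity ran out, the beads would sample free and DNA-linked ZapT in similar proportions, lowering yield without restoring terminus preference to a protein that had lost it.

Plasmid expression could instead saturate the DNA sites. A thousand molecules in roughly a femtolitre is around 2 µM, against the nanomolar to submicromolar affinities typical of specific DNA binding, although the rest of the chromosome competes for protein. Excess ZapT could therefore conceal a severalfold contribution to affinity. Matching blots establish equal expression between strains, but not native expression. Concealing an outright requirement is much less likely, because the plasmid is low-copy and nonspecific binding would also raise origin recovery, eroding the twentyfold preference.

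Locus copy number is too small an effect to matter. Caulobacter initiates replication once per cycle, so the origin outnumbers the terminus by at most about twofold. That works against the observed enrichment, and normalisation to input removes it.

Provided the untagged control shows no comparable enrichment, the conclusion is that ZapT needs neither ZapA nor ZauP individually to associate preferentially with the terminus at this expression level. The result does not exclude modest effects on affinity, or a role for either protein in clustering ZapT and positioning the bound DNA at the division site. Excluding redundancy would take the double deletion, and demonstrating direct DNA binding would take purified ZapT.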